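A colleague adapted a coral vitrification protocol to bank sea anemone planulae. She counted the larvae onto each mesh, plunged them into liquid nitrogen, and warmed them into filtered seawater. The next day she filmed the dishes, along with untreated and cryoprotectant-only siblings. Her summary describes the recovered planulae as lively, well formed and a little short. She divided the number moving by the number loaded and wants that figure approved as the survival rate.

The words "a little short" deserve attention, because a body about 70% of normal length can hold just a third of the tissue. Vitrified coral larvae can apparently split into pieces that retain normal shape and swimming. If these planulae did likewise, her figure could overstate recovery two- or threefold despite a perfect starting count. The coral evidence is thin and may not transfer to anemones, so she should check directly.

First, she should rescore the films, accepting only normally shaped bodies that travel forward. Spinners and ragged scraps do not qualify. Next, she should photograph about 100 randomly chosen swimmers per group with a stage micrometer, keeping the water surface flat. An ellipse fitted to each outline gives V = (4/3)πb²c, with b the semimajor axis and c the semiminor axis.

A volume distribution well below the untreated one suggests breakage, especially if the cryoprotectant-only group kept its size. In that case, she should label her percentage swimmer yield and give the median volume ratio with it. Recovering fewer bodies than she loaded would not settle the matter, since deaths can conceal splitting.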